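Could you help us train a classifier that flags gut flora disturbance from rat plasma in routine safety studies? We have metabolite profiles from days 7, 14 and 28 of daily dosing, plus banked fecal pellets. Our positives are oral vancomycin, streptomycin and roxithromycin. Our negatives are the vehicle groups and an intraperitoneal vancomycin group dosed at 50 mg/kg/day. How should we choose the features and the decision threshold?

First take intraperitoneal vancomycin out of your negatives. Despite mainly renal clearance, repeated injection can depress secondary bile acids and hippuric acid, so that label could teach your classifier to ignore real disturbance.

Keep those rats unlabeled while you test their pellets for drug and community changes, since the mechanism is unconfirmed. Train on the rest, holding out whole animals to tune the threshold. Include secondary bile acids, and never rely on hippuric acid alone. Rising taurine-conjugated primary bile acids indicate gut exposure more selectively, but requiring that rise could miss affected animals.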